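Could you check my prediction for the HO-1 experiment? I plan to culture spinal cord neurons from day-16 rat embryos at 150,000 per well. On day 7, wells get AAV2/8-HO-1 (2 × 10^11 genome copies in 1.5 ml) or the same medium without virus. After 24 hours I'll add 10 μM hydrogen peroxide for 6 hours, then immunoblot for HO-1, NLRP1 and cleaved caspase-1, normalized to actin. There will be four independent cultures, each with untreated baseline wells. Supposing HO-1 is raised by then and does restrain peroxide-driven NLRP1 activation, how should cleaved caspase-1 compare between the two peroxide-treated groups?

Your dose works out to about 1.3 million genome copies per plated cell, so it is worth asking whether the vector could activate caspase-1 itself, which a medium-only control wouldn't reveal. The dose is high, but it amounts to only roughly a microgram of capsid, and AAV8 enters cultured cells fairly inefficiently. AAV is also a weak inflammasome stimulus, and its innate sensing is strongest in myeloid cells, which should be scarce in an embryonic neuronal culture. To reverse your prediction, it would have to add more cleavage than HO-1 removes. That seems unlikely with a clean preparation and few microglia.

The other question is whether the peroxide lasts long enough to give you a signal to suppress. At 10 μM in 1.5 ml you have 15 nmol, or about 100 fmol per cell. Cells and medium will probably clear much of it within tens of minutes to a few hours, faster if pyruvate is present, so this is a pulse followed by a response period. Cultured neurons are sensitive to peroxide, and caspase-1 processing can continue after the trigger has gone. Your untreated wells will show how large that rise is. Twenty-four hours is early for AAV expression, but you are supposing that HO-1 is already raised, and it should keep climbing during the challenge.

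On your assumptions, cleaved caspase-1 relative to actin should be lower in the AAV-HO-1 plus peroxide wells than in the wells given peroxide without virus. I would expect a partial reduction, probably remaining above untreated baseline, alongside a stronger HO-1 band. Total NLRP1 may fall too if HO-1 acts on its expression, but it need not, since activation can change without abundance changing. A matched control vector would help you attribute the reduction specifically to HO-1, though it doesn't alter the predicted direction.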